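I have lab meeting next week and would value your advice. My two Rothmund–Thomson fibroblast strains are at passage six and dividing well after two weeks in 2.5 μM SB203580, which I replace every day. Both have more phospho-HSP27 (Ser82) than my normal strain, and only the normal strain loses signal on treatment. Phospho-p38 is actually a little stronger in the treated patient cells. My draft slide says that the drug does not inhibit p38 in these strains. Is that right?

Hold that slide, because neither blot shows that the drug failed. SB203580 blocks p38's catalytic activity, so p38 itself can remain phosphorylated or even gain signal. More importantly, Rothmund–Thomson cells can keep HSP27 phosphorylated while p38 is inhibited, however well the normal strain responds.

Here is what I would do this week.

1. Reload the vehicle and treated lysates from all three strains, and run the gel until 45–50 kDa is well resolved. Include cells given 30 μM anisomycin for 45 minutes as an activated reference.
2. Probe for total MK2, which p38 phosphorylates directly.
3. Find the doublet in each vehicle lane. Its upper member is activated MK2, and you need to see it there to interpret the treated lane.
4. If only the lower member remains after treatment, report successful inhibition and stay at 2.5 μM. If both remain, troubleshoot the drug and its delivery.

Should the shift disappear, describe the remaining HSP27 phosphorylation as probably MK2-independent. Avoid attributing it to RECQL4 deficiency, since too few strains have been examined to support that.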